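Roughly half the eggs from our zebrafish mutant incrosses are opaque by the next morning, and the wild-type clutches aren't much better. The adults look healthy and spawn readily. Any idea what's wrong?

My best bet is poor fertilization, since unfertilized eggs turn opaque overnight. With wild types affected too, the mutation is unlikely to be the main cause. Check a few clutches at 2 to 4 hours, move normally cleaving embryos into fresh dishes, and see which group dies. Unfertilized eggs raise their chorions too, so look for regular cells.

1. If many never cleave, suspect overripe eggs or poor males. Use fish about 4 to 12 months old, spawn them every week or two, and try proven males. The first clutch after a long rest is often bad, so retest before retiring anyone.
2. If cleaving embryos die, suspect crowding or dirty dishes. Collect within an hour, rinse well, and keep about 50 per 90 mm dish in E3, removing dead eggs that afternoon. Methylene blue at about 0.0001% limits mould.
3. If clean, sorted embryos still die, suspect the medium or incubator. Split a clutch between your E3 and another lab's, and confirm 28.5°C with a separate thermometer.

Should that fail, borrow a reliable pair and ask the facility about recent changes in diet, pH or conductivity. Aim for roughly 80 to 90% fertilization, and in the meantime score mutant survival as a fraction of fertilized eggs, so that your crosses still give usable numbers.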